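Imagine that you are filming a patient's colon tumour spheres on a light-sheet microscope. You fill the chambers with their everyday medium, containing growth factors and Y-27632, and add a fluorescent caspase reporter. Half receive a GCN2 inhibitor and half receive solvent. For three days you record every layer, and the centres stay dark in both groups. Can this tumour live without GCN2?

You cannot tell yet, because Y-27632 can suppress the very death you are filming. Wash it away, then film drug and solvent both with and without it. Results vary among labs, so check for yourself. Compact spheres starve their own centres, which can then die under the drug within three days in rich medium, though apparently only with working TP53. If they stay dark, confirm that the drug blocks starvation-induced ATF4. Keep glutamine restriction exploratory, since some groups see inhibition kill starved cells and others see it protect them.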